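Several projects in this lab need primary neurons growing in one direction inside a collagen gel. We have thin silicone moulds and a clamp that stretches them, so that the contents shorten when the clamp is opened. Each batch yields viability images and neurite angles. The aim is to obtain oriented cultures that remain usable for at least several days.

1. Coat the well for two hours with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, then rinse and dry it. This makes collagen adhere.
2. Stretch the mould by 30–40%, perpendicular to the desired growth direction. Further stretch adds little alignment.
3. Load neutralized 2.5 mg/ml collagen containing 2–4 million cells/ml, kept ice-cold to delay assembly.
4. **Release after about five minutes at room temperature, as fibrils first appear.** This matters more than the amount of stretch. Waiting until the gel sets buckles fibrils and can kill most neurons within three days, even freshly dissociated, rounded ones. Releasing at three minutes aligns poorly because few fibrils exist.
5. Incubate for 30 minutes at 37 °C to complete gelation, then add medium.
6. Compare live/dead staining and metabolic activity with unstretched controls on day 3, because doomed neurons can look viable at two hours. Recast any batch released after setting.

The latest safe release time is unknown. Image labelled collagen from each new lot and adopt the earliest release that aligns it well.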